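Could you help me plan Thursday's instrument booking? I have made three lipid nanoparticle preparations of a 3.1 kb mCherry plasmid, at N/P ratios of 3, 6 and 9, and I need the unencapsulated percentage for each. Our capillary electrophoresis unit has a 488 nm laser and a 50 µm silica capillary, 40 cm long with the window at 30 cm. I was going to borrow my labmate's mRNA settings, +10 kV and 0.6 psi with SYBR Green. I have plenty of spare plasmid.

Get a dynamic neutral coating solution before Thursday, and plan to run at **−10 kV**. Your labmate's settings separate free mRNA, but they put free plasmid underneath the particle signal. The particles take up stain too, and their mobility at pH 8 is close to that of DNA. All three preparations could look perfectly encapsulated, or you could count particles as free DNA. Suppressing electroosmotic flow and reversing the field brings the plasmid out well in front.

I would spend the session this way.

1. Replace the NaOH rinse with one minute of coating solution.
2. Load the capillary with 25 mM Tris at pH 8.0 plus 1:10,000 SYBR Green.
3. Give each intact sample 10% by volume of 1:100 dye, then make a 10-second injection at 1 psi.
4. Apply −10 kV, keeping 0.6 psi forward, and collect emission at 520 nm. Look for plasmid at about 2–3 minutes and particles at about 4–7.5. Adjust the ratio of voltage to pressure if they crowd together.
5. Spike one preparation with increasing amounts of your spare plasmid. The first peak should rise proportionally.
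6. Treat separate aliquots with 10–50% propanol for ten minutes at room temperature, then stain. Signal should move into the first peak. Use a level where release plateaus for each preparation. Avoid Triton, whose micelles might interfere.
7. Read intact and disrupted aliquots against plasmid standards in their respective matrices. Correct for dilution, divide free concentration by total concentration, and multiply by 100.

Please don't rank the N/P ratios by area percentages. Packaged DNA is dimmer by a factor that depends on the formulation, so those percentages inflate the free fraction unevenly.

This approach has had little validation, so use your spikes and standards to check recovery, linearity and the detection limit. Bear in mind that DNA–lipid complexes outside the particles may also contribute to the first peak.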